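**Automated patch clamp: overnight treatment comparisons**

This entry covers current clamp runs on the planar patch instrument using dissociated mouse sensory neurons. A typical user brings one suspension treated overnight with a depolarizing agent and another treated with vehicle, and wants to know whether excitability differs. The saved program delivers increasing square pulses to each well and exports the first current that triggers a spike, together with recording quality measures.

The saved program is insufficient for this job. An abrupt pulse can trigger a spike before sodium channels inactivate, so impaired cells may look normal. Modify it as follows.

1. **Finish recording within an hour of washout.** Include harvesting time, because the effect may reverse. Log resting potential and input resistance, then hold at −60 mV so that all cells start alike.

2. **Give every well 1 s ramps.** Raise the peak by 10 pA per sweep until spiking is reliable, up to 1 nA. Ramps test whether channels stay available during slow depolarization. Fix the duration because slope affects firing, and confirm on a pilot chip that most controls respond.

3. **Give the same wells 1 s steps.** Find step rheobase in 10 pA increments. A spike here shows that a well silent during ramps contains a working cell.

4. **Continue to four times each cell's step rheobase.** Count spikes at each whole multiple, because lost repetitive firing may show only under strong drive.

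5. **Disable any filter that discards ramp failures.** Export wells that fire only to steps as censored at 1 nA. These may be the most affected cells, so losing them understates the effect.

6. **Report ramp rheobase and the responding fraction first.** Use Fisher's exact test for the fractions. Repeat the rheobase comparison in responders alone to see whether they also shifted.

7. **Describe the step responses.** Label cells single, repetitive or delayed (latency of 100 ms or more at rheobase), and extract first-spike half-width and fall time. These can change while rheobase holds steady.

8. **Check recovery after 24 hours in normal medium.** Match controls for culture age, which can itself alter firing.

If seals are short-lived, bracket rheobase coarsely and then refine it, identically in all groups. This shortcut is untested, so compare it with the full series in some cells.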